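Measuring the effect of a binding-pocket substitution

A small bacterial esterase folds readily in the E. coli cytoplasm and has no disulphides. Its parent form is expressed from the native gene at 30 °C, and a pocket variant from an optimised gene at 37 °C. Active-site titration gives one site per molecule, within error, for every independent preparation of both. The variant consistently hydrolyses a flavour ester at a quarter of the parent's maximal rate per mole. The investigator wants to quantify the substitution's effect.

Differences in gene version and growth temperature deserve attention when an enzyme struggles to fold, as disulphide-rich periplasmic proteases often do. Preparations of one such protein can vary severalfold in apparent kcat, even after affinity purification at the active site. The likely reason is that total protein overstates working enzyme by a different amount in each. Parent and variant must then be remade in a common coding background at a common temperature.

This esterase, however, folds easily, and titration accounts for all the protein in both forms. There is no hidden inactive population to explain a fourfold gap, so the standard analysis can proceed on the existing material.

Fit the Michaelis–Menten equation to initial rates spanning concentrations well below and well above Km. Obtain kcat by dividing each Vmax by the titrated site concentration. Then compare the mean kcat and kcat/Km of the two forms, taking errors from the separate preparations. Record the expression conditions and active fractions in the methods, and report that the substitution reduces turnover about fourfold.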